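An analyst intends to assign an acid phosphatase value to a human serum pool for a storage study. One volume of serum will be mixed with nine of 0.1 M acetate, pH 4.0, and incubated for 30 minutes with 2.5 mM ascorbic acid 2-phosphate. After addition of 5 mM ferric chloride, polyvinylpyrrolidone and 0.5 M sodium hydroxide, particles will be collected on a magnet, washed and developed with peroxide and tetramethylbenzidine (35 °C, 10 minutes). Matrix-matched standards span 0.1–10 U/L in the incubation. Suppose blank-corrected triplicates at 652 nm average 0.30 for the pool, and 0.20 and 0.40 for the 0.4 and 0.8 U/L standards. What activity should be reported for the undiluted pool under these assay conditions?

My first thought is whether serum alkaline phosphatase could contribute, since it also cleaves ascorbic acid 2-phosphate. At roughly 100 U/L in serum, it would need to retain about 1% of its activity to add 1 U/L. But pH 4 is some six units below its optimum, where I expect much less than that. The buffer should also hold: roughly 75 mM acetic acid faces only several millimolar base from the diluted serum, shifting the pH by a couple of tenths at most. That interference looks negligible.

Could anything run out or saturate? An activity near 0.6 U/L releases about 18 µM ascorbate in 30 minutes, using under 1% of the substrate. That reduces about 36 µM iron against a millimolar ferric supply, and 0.5 M hydroxide in any comparable volume comfortably exceeds both the acetic acid and the iron. The particle yield will be small, and serum proteins could affect recovery, but the matrix-matched standards share those conditions and give distinct signals on either side of the pool.

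The reading of 0.30 lies halfway between the 0.4 and 0.8 U/L standards, giving 0.6 U/L in the incubation. Correcting for the tenfold dilution, I would report 6 U/L for the undiluted pool under these assay conditions.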